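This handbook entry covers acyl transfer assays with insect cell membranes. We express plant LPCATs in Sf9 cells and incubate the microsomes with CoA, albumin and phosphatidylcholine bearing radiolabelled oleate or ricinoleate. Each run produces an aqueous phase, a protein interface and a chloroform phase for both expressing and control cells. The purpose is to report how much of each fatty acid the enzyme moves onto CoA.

1. Incubate each acyl-CoA with control microsomes at your working albumin concentration, and measure its breakdown. Yeast microsomes hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin barely protects it. Insect membranes may differ, so they need this test.
2. Keep all three fractions from every assay. Any hydrolysed product enters the chloroform, so measuring only acyl-CoA can reverse the apparent preference, even with an unlabelled acyl-CoA trap.
3. Count each free acid after thin-layer chromatography of the chloroform phase, because unreacted substrate is also present there.
4. Wash the aqueous phase and protein three times with chloroform, then saponify, acidify, extract, separate and count. The protein holds most of the acyl-CoA.
5. Calculate transfer = (acyl-CoA dpm + free acid dpm − control dpm in both pools) / specific radioactivity. Control cells account for the host's own enzymes.
6. Include tubes with the CoA scavenger dithionitrobenzoic acid in excess over free thiols, since phospholipases also release fatty acids. Credit free acid to transfer only if this treatment suppresses its release.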